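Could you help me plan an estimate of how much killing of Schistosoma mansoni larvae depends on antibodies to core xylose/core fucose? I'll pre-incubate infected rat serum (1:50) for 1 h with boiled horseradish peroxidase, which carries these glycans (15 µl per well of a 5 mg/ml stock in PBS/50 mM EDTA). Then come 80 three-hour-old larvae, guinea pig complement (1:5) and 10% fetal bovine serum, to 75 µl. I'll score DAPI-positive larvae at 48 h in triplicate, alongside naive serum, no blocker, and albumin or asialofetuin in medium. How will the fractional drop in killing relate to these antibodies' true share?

The drop measures these antibodies' share only if the blocker leaves complement working, so could your peroxidase preparation suppress killing generally? The boiled protein is unlikely to, but its buffer will. Diluting 15 µl of 50 mM EDTA into 75 µl gives 10 mM EDTA, against roughly 2–3 mM calcium and magnesium combined in typical medium with serum. The classical pathway needs both ions and the alternative pathway needs magnesium, so both will stop, whichever antibodies are bound. Albumin and asialofetuin in medium contain no EDTA, so they will leave killing intact and make the inhibition look glycan-specific.

Exchange the peroxidase into medium, prepare the control proteins identically, and confirm that complement still lyses sensitised red cells in its presence. Include a matched PBS/EDTA well to show the buffer's effect, including any direct damage to larvae over 48 h.

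As planned, expect nearly all complement-dependent killing to disappear even if these antibodies contribute little. The drop will overstate their share and cannot be used to estimate it.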